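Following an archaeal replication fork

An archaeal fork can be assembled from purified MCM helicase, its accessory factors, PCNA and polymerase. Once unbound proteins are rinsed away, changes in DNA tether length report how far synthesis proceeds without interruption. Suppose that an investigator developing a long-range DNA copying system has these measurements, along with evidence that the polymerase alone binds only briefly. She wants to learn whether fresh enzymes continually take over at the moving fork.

Test active and catalytically dead, exonuclease-free polymerase at the same concentration, each against a rinsed control. Exchange is suggested when dead enzyme yields shorter runs than active enzyme. When both improve on the control equally, noncatalytic stabilization is more likely.

Using dead enzyme alone is ambiguous because a protein that cannot synthesize can still bind. It may support the helicase without dislodging the resident polymerase, whose brief solitary lifetime says little about its tenure at a fork. This support must be checked for each system, by asking whether dead enzyme increases unwinding distance in the absence of synthesis.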